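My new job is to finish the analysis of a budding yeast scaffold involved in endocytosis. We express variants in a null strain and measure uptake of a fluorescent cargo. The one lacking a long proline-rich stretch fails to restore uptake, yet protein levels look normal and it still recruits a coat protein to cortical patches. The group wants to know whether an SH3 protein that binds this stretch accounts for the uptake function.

What if uptake depends on something beside that stretch, which the big cut put out of action? Abundance and coat recruitment could look exactly the same. So before pursuing the SH3 protein, I need an unbroken series of 20-residue deletions spanning the stretch and its two neighbors. I also need truncations without the stretch, since rescue by one would make it nonessential.

Even a small cut might just pull two domains too close. I'll rebuild failures to full length with unrelated residues and measure uptake and recruitment separately. Whichever recovers probably uses that segment as a spacer.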